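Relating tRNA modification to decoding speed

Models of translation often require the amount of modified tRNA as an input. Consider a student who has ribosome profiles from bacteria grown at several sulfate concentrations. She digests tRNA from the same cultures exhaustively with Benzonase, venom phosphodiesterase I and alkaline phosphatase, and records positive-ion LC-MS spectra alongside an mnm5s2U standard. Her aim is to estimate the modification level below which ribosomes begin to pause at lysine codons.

A threshold based on free mnm5s2U may be too low, because exhaustive digestion can release part of it as an unidentified product 154 Da heavier. Neither a vanishing dinucleotide nor good spike recovery excludes this. Inspect the complete chromatogram at m/z 458.1 (±0.2), 304.096 and 610.121 for the product, nucleoside and dinucleotide, respectively. Authenticate peaks through isotopes, base fragments and an enzyme blank, then model total = Σ(area/response factor). Without individual response factors, the threshold is semiquantitative. Because the product remains poorly characterized, verify recovery by digesting a known quantity of modified oligonucleotide.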